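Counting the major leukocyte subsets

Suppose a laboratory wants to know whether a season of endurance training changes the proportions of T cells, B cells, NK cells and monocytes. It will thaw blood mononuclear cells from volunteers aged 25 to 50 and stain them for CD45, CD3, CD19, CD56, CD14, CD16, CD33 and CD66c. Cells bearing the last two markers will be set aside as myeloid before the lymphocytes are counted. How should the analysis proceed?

The conventional lineage gates suit this experiment. Exclusion with CD66c or CD33 causes trouble when the wanted cells are CD34+ cells from second-trimester human fetal liver. Both markers are broadly expressed on that population, so the gate discards much of it, possibly including stem cells. Here the donors are adults and the targets are mature blood cells, which a panel containing these markers separates clearly.

Begin with live CD45+ singlets, using titrated antibodies, Fc blocking and fluorescence-minus-one controls where a boundary is unclear. Remove residual granulocytes by CD66c and side scatter. Expect few of them, because mononuclear preparations largely lack granulocytes. Identify monocytes by bright CD33 staining and scatter, and subdivide them with CD14 and CD16. Among the remaining lymphocytes, count CD3+ cells as T cells, CD19+ cells as B cells and CD3−CD56+ cells as NK cells.

Express each subset as a percentage of live mononuclear cells, and use the panel as planned for the samples taken before and after training.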